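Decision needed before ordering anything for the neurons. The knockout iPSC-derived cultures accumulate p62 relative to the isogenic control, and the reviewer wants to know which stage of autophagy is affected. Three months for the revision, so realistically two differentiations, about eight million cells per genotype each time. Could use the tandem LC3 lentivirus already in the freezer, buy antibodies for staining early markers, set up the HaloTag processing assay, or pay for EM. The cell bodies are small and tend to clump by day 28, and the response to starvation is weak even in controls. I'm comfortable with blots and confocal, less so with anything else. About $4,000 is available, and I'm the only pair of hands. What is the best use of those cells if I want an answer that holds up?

I'd spend the cells on flux blots plus protease protection, which separates the stages using your strongest skill and tolerates clumping.

In each differentiation, give about four million cells per genotype to triplicate wells with and without 100 nM bafilomycin for four hours, both basally and with 250 nM Torin 1 instead of starvation. Blot LC3, p62 and phospho-ATG16L1. Reduced LC3-II accumulation with bafilomycin suggests impaired formation, while high LC3-II that barely rises suggests impaired closure or clearance.

Use three million for protection, with and without bafilomycin. Split fresh, detergent-free homogenates into untreated, proteinase K (start at 25 µg/ml for 20 minutes on ice) and protease plus Triton, then stop with PMSF. Exposed p62 supports a defect before closure, provided controls show protection. Excess protected p62 without bafilomycin supports a later block. Practise on iPSCs now.

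Plate the remainder sparsely for WIPI2 and LC3/LAMP1 staining, saving some for SQSTM1 qPCR to exclude increased transcription. Budget about $2,500.

If the knockout loses WIPI2 puncta, recruitment may still be intact, since protein on tiny stalled membranes can look diffuse. Check in round two by pelleting membranes from identically treated cells and blotting WIPI2, ATG16L1 and LC3-II against input and a membrane marker. Retained early proteins suggest, without proving, a block after recruitment.

Skip EM and HaloTag, given the cost and setup time. Use the tandem virus in round two only if the defect looks late, and stagger the differentiations by three weeks to allow that choice.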